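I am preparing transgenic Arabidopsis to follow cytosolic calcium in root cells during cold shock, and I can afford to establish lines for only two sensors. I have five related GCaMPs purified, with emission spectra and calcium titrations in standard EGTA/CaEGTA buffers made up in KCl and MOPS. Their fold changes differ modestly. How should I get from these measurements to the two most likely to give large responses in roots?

Keep all five for now, because the most useful step is to remeasure them with magnesium. Cytosolic Mg²⁺ binds calmodulin and can lift calcium-free fluorescence severalfold without lifting the maximum. Sensors one residue apart can be affected very differently, so your modest gaps could widen, shrink or reverse in roots.

1. Read each protein at the same concentration in calcium-free and calcium-saturated buffer, both with and without 1 mM free Mg²⁺. Use a chelator calculator to set the free ion concentrations, and match the pH of root cytosol.

2. Calculate R = Fsaturated/Fcalcium-free and rank by the value with magnesium. Also calculate M, the calcium-free signal with magnesium divided by that without. If only the baseline changes, the new R will equal the magnesium-free R divided by M. Repeat at 0.5 and 2 mM to see whether the order holds.

3. Redo the titrations in magnesium to obtain Kd and the Hill coefficient n, along with kinetics if speed matters. Competition can weaken apparent calcium affinity, so your existing constants may not apply.

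4. For a plausible resting calcium c, such as 100 nM, calculate θ = cⁿ/(Kdⁿ + cⁿ). Maximum ΔF/F₀ is then R/[1 + (R − 1)θ] − 1. Rely mainly on ratios between sensors, since cellular responses can be half of R − 1 or less. Applying this formula to your old data would not recover the magnesium effect.

5. Compare saturated brightness separately, because a sensor with a wide range may still be too dim.

6. Express the leaders transiently in root cells and compare them side by side with ionomycin and cold shock. Watch for plateaus or non-exponential decays, which can signal saturation.

The evidence comes from a few related sensors under narrow buffer conditions, and gains need not transfer between cell types. Let that last comparison settle which two lines you make.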